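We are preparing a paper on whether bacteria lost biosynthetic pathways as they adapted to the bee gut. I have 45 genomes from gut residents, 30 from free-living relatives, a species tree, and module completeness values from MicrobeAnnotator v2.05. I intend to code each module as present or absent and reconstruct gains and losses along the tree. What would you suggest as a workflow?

Start with the character states, because annotation errors will turn into evolutionary events. That MicrobeAnnotator release treats any match to a KOfam profile without a bit score threshold as a valid call, which can hide a real loss or invent a gain.

First, and most importantly, identify those profiles in your KOfam release's metadata and discard their KOs. Restore a hit only if it equals or beats the lowest score of the sequences that built the profile. If you cannot test this, code dependent modules as unknown. Elsewhere, keep hits that reach their thresholds.

Next, guard against false losses in fast-evolving lineages. From unfiltered searches, list each unassigned protein's hits scoring at least half the threshold with e-values no higher than 1e-5. Add a KO only when every listed hit points to it.

Recalculate completeness from each protein's accepted hit with the lowest e-value, then run the reconstruction on both the old and new tables. Support for this procedure is computational only, so verify your headline events through alignments, domains and gene neighborhoods.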